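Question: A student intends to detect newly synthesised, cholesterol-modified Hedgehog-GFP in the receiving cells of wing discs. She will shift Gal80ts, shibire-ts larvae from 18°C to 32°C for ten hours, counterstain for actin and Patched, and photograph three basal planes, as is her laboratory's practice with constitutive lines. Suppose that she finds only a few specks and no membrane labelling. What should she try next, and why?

Model answer: She is searching for a newly introduced population in the place where an established one is found. That is unreliable, because an established pool includes material that has had time to move elsewhere, and is usually larger as well. Either difference could change where it piles up when uptake stops.

Her laboratory's constitutive discs contain a gradient before they are warmed, which probably explains their basal labelling. Hers don't. Sparse basal images might therefore be misread as failed induction, a failed block or failed spreading. Inducing days earlier might restore the familiar picture, but would sacrifice her ability to call the protein new.

She should keep the timing and change the imaging. Under a Dynamin block, Hedgehog's distribution depends on expression history: the basal accumulation of constitutive protein is absent after simultaneous induction, which gives puncta with an apical bias. She should acquire stacks from the basal surface through the lumen, about 0.5 µm apart, set thresholds on uninduced discs, and inspect XZ projections, expecting much of the signal at apical and subapical levels.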